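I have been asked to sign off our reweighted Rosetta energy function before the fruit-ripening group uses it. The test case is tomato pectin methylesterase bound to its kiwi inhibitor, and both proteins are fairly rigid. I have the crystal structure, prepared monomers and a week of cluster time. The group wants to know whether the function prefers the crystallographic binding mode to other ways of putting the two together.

Most people would generate 100,000 random-start decoys, refine the best and see whether the relaxed native wins. But that contest favours the native, which starts inside its funnel. Short searches stay near their starting placements, and refinement only captures poses within about 3–4 Å interface RMSD of a funnel. I could miss a deeper false basin and approve a faulty function. Polishing top clusters or comparing halves of the run would not reveal it.

So my effort goes into finding competitors before refinement.

1. I will run low-resolution, rigid-body replica-exchange Monte Carlo in RosettaScripts with unbiased moves, so poses can unbind and settle elsewhere.
2. A pilot scan will set three temperatures, from mostly bound to mostly unbound, with overlapping energy distributions and about 25% swap acceptance.
3. To prevent drifting, I will harmonically penalise centre separation beyond R1 + R2 + 8 Å, each R being that partner's largest centre-to-surface distance.
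4. I need four independent, randomly started simulations of five million steps, attempting swaps and saving every 1,000. Two get the contact reward capped at −10 Rosetta units, since uncapped scoring overfavours large interfaces while capping erases local differences.
5. I will discard the hottest level and interchain scores above +10, then refine everything else, because low-resolution ranking is unreliable.
6. My reference will be 1,000 identical refinements of the same monomers superimposed on the crystal complex.
7. I will plot interface energy (complex minus separated partners) against interface RMSD for both sets. Decoys below the reference's median energy and 75th-percentile RMSD count as native recovery.

Convergence means repeated binding and unbinding, densely populated funnels and the same regions across simulations. With that, and the native clearly lowest, I will report a provisional pass, since low-resolution scoring can still hide all-atom minima. A clearly deeper false basin means failure. Anything else is inconclusive.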